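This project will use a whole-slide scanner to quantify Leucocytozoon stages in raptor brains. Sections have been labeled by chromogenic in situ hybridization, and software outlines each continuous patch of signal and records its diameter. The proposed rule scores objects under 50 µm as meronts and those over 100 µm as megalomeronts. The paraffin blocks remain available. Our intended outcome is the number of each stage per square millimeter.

Diameter will serve only to flag objects for review. The probe does not distinguish stages, and meronts massed in a vessel can merge into one outline of 200 to 300 µm, which the software would score as a megalomeront.

For every object of 50 µm or more, we will align scans of adjacent 2 µm sections stained with H&E and for alpha-smooth muscle actin. After verifying that normal vessels label, a reader will score actin around the wall, lining cells, erythrocytes within an intact wall, and branches or capillary connections. Further levels will be searched for a central body, the greatly enlarged host nucleus.

Objects with concordant actin labeling and vascular anatomy will be coded as intravascular meront clusters, with occlusion noted. Those occupying one cell with a central body will be coded as megalomeronts. All others will remain undetermined. Densities and diameters will be reported separately for each category.

Because the accuracy of these criteria is unknown, a second reader will independently assess additional levels, and we will report disagreements.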